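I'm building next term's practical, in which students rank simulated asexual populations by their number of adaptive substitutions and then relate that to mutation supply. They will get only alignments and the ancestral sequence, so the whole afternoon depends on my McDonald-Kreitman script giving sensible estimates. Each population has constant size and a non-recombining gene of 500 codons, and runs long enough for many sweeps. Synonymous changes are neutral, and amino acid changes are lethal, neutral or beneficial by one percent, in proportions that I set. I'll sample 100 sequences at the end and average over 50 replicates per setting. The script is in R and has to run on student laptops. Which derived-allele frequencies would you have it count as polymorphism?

The script will estimate adaptive substitutions as amino acid divergence minus synonymous divergence multiplied by the ratio of amino acid to synonymous polymorphism. That ratio is supposed to represent neutral changes, but it counts every amino acid variant in the chosen frequency window, whatever its effect. So I need the window with the least contamination by selected variants.

The usual advice is to discard rare alleles, because mildly deleterious mutations accumulate among them. These simulations have no such class. Lethals leave no descendants and will be absent if sampling follows selection, so that cutoff would remove nothing harmful.

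Beneficial variants are another matter. Without recombination, competing clones can keep them segregating for long periods, and selection enriches them at intermediate and high frequencies. They inflate the supposedly neutral ratio and pull the estimate down, possibly below zero. This should worsen as mutation supply rises, so it could flatten or reverse the very ranking the students are meant to find. Rare variants are mostly young and should better reflect the proportions in which viable mutations arise.

Hitchhiking distorts the frequency spectrum, but it carries synonymous and neutral amino acid changes alike, so their ratio should survive. Misidentifying the derived allele is a minor concern with the true ancestor supplied. Sparse counts matter more, since sweeps strip diversity from a short gene. That argues against using singletons alone, and for summing counts over the 50 replicates before taking the ratio. None of this will strain a laptop.

I would count derived alleles present in one to five of the 100 sequences as polymorphism, count those in all 100 as divergence, and ignore everything between, pooling replicates within each setting. I am fairly confident this will rank populations better than the conventional cutoff, though I expect some underestimation at the highest supply, where even rare variants include beneficial ones. Before term, I would make one check, comparing the estimates with the simulator's true counts of beneficial fixations across the planned settings.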